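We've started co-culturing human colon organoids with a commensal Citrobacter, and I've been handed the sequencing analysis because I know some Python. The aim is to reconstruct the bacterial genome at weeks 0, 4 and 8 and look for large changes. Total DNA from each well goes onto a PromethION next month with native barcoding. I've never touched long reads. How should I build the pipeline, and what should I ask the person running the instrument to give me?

Build one excellent reference from a pure culture of the starting Citrobacter, then compare each time point with it by both mapping and assembly. The main risk is human DNA swamping the run, so measure the bacterial fraction by qPCR on a pilot well now. You want 50 to 100×, or 250 to 500 Mb of bacterial reads per sample, which means 5 to 10 Gb total at 5% bacterial DNA. Below about 1%, consider differential centrifugation or host depletion before extraction.

Ask the operator for R10.4.1 flow cells, a read N50 of at least 15 kb, and Dorado super-accuracy basecalling with 6-methyladenine (6mA) calls. You'll want demultiplexed, trimmed BAM files with the MM and ML methylation tags (FASTQ conversion usually drops them), including unclassified reads, plus the raw POD5 files, run report, barcode sheet and exact basecalling model.

I'd write the pipeline in Snakemake, since it's based on Python.

1. Check each barcode's yield and read lengths with NanoPlot, then use chopper to drop reads below 1 kb or Q10.

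2. Assemble the starting culture with Flye --nano-hq, polish with Medaka and annotate with Bakta. Expect a circular chromosome near 5 Mb, plus any plasmids, and check it with Bandage and CheckM2.

3. Map each sample to the complete human genome (T2T-CHM13) and your reference together with minimap2. Keep both bacterial and unmapped reads so that new sequence survives. Unmapped reads can also include human repeats, which may tangle assemblies or form false plasmids. If that happens, reassemble using the bacterial reads plus only those unmapped reads with 6mA at most GATC sites, a mark made by Citrobacter's Dam enzyme and absent from human DNA. Check the cutoff against your human reads, and search the rejects for small plasmids with too few sites to pass.

4. Call structural variants with Sniffles2, adding a mosaic-mode run because assemblies hide minority changes. Use mosdepth to find deletions, amplifications and plasmid loss. A smooth rise in depth towards the replication origin is normal in growing cells.

5. Assemble each sample and compare it with the reference using MUMmer, after setting a common start position with Dnaapler.

6. Inspect candidates in IGV, check any new plasmid against human repeats, and confirm important junctions by PCR.

Practise on a public bacterial nanopore dataset while you wait. Include three independent cultures if you can, and freeze glycerol stocks at every harvest, so you can sequence isolates if a sample falls short.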